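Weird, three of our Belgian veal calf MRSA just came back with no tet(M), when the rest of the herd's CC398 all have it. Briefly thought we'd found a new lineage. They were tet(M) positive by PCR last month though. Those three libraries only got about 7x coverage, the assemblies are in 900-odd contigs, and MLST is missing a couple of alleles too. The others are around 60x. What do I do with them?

Resequence them. At 7x, with 900-odd contigs and missing MLST alleles, tet(M) has almost certainly fallen into assembly gaps or been split below your gene caller's length cutoff. Record it as undetermined by sequencing and PCR positive, and keep the three out of SNP and gene content analyses for now.

For a quick check, map the raw reads to tet(M) from one of the good herd assemblies. Reads scattered along the gene at roughly the genome's depth support its presence, though finding few or none at this coverage wouldn't establish loss.

If the libraries have normal concentrations and fragment sizes, they were probably just underpooled, so rerun them and merge the reads. Aim for 50 to 60x, about 170 Mb each. If they were weak or full of adapter dimer, make new ones, checking the DNA by Qubit and using lysostaphin if you need to extract again. If they gave plenty of reads but few map to S. aureus, restreak for purity first.

Should tet(M) still be missing at full depth, repeat the PCR on that same DNA and the original stock to separate a mix-up from real loss. It's also worth adding a 30x minimum ahead of gene calling, so thin libraries get flagged automatically.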